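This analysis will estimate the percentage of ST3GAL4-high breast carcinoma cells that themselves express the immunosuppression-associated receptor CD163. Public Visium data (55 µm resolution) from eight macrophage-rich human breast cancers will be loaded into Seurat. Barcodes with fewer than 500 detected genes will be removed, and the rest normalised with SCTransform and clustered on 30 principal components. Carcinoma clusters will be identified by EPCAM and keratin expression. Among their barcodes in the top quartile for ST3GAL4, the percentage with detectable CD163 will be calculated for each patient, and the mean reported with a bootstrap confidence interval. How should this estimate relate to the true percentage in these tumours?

I first need to ask what one barcode represents. A 55 µm Visium spot collects RNA from several cells, often ten or more in dense carcinoma, plus fragments of their neighbours. A spot dominated by EPCAM and keratins can therefore cluster as carcinoma while also containing a macrophage.

That matters because CD163 is largely restricted to monocytes and macrophages, and these tumours are rich in them. As a rough illustration, if a spot holds ten cells and each has a 10% chance of being a CD163-positive macrophage, about 65% of spots contain at least one. Even if I detected the transcript in only a third of those, I would report about 20% positivity with no carcinoma cell expressing it. Selecting high ST3GAL4 may also favour RNA-rich spots where both genes are easier to detect.

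Could dropout offset this? It will hide some real expression, but carcinoma-cell CD163 is probably uncommon and weak, so I expect the macrophage contribution to outweigh that loss. Neither the gene filter nor SCTransform assigns transcripts to cells, and the bootstrap interval will carry the same bias.

I therefore expect a substantial overestimate. The number describes ST3GAL4-high, carcinoma-rich spots containing CD163 RNA, mostly from macrophages. Checking whether it tracks C1QA, CD68 and TYROBP would support that reading, although deconvolution cannot establish co-expression within a cell. For the true percentage, I would use single-cell data with doublet and ambient RNA correction, or carefully segmented multiplex imaging of ST3GAL4, CD163, keratin and a macrophage marker.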